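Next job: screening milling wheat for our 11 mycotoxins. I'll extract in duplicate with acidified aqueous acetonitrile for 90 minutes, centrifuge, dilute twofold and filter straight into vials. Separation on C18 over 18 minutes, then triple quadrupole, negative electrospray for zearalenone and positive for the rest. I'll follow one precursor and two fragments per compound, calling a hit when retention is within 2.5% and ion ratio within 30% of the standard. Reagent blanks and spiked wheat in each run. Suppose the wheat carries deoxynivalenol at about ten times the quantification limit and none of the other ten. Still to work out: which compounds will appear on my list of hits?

If I follow a deoxynivalenol molecule, it first spends 90 minutes in acidified aqueous acetonitrile, where it dissolves readily and remains stable. Wheat enzymes are largely inactivated, and neither centrifuging, filtering nor waiting in the vial should convert it into another target.

It then reaches the column in fairly strong solvent. Being polar, it elutes early, so I wonder about a broadened peak and suppression by wheat components in the source. However, it would have to lose roughly nine-tenths of its signal just to fall to the quantification limit. With twofold dilution and a small injection that is unlikely, and my spiked wheat would reveal such a loss or any retention shift.

Could it pass for something else? Any fragments or adducts formed in the source appear at its own retention time. A false hit would need another target's retention, precursor, both fragments and ion ratio, which is implausible. Carryover from spiked wheat could meet those criteria, but a reagent blank injected after the spike would expose it.

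I expect my list to contain deoxynivalenol alone, in both duplicates, with the other ten, including zearalenone, not detected.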